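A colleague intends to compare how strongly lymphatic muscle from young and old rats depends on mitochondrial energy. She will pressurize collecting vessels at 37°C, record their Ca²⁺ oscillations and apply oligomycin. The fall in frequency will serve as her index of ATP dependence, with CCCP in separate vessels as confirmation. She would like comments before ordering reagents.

**Review**

The index rests on oligomycin itself suppressing an oscillation, and that effect has a known route besides ATP loss. In cool, opened rat mesenteric arteries depolarized with K⁺, reactive oxygen species (ROS) account for at least part of it. CCCP acts differently there, so its agreement offers no confirmation. The finding is not uniform across laboratories, and she needs to establish whether it applies to warm, pressurized lymphatics.

At each age, she should give 1 µM oligomycin, 1 µM CCCP or vehicle, with and without 10 µM of the mitochondrial antioxidant MitoTEMPO. Timing must match, and both inhibitor-free groups must stay rhythmic. She should also track total ROS, as superoxide alone can give false reassurance.

Any suppression that MitoTEMPO lifts, beyond its own effect, cannot be scored as ATP dependence. If it lifts none, she should confirm that it held ROS down. I recommend proceeding with these groups added, and with ATP assays wherever either drug continues to inhibit.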